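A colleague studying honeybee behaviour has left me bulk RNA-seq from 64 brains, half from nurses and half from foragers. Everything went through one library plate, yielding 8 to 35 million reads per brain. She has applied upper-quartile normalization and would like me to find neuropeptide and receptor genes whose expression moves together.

What else could make these genes move together? Library size could, since many counts grow faster or slower than the total. Dividing by one number per brain leaves those mismatches behind, strengthening some correlations and burying others. Errors may be smaller on a single plate, but I have to measure that, and PCA won't settle it.

My priority is to take L, the log total of filtered raw counts, and run a Spearman correlation against every normalized gene. With 64 brains, roughly 95% belong inside ±2/√64 = ±0.25. I'll look at both tails, plot candidate genes against L, and compare each pair's correlation with (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)].

If little turns up, her normalization stands. If the dependence is real, I'll give each gene its own adjustment by regressing its log expression on L, then correlate what remains. Before doing so, I must see whether foragers systematically have larger or smaller libraries, because I could otherwise erase behavioural biology. Any pair we build on should also hold up by qPCR.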